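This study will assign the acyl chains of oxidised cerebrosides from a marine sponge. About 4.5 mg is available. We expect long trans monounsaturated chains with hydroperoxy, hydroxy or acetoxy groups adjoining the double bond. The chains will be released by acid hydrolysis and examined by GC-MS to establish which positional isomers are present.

Every assignment will combine two portions. With some cerebrosides bearing allylic acetates and alcohols, dimethyl disulfide (DMDS) treatment and hydrolysis give predominantly mono(methylthio) thioethers. One chain can supply two isomers, so conventional interpretation could inflate our inventory and misplace bonds.

**Allylic unit.** We will treat 1.4 mg overnight with 0.2 mL each of acetic anhydride and pyridine. After drying, enones will be reduced for 5 minutes with 5 mg NaBH4 and 18.6 mg CeCl3·7H2O in 0.125 mL methanol plus two drops of chloroform. Following an ammonium chloride quench, the dried chloroform extract will receive 0.1 mL DMDS and 0.025 mL iodine in ether (60 mg/mL). After four days at room temperature, we will quench with thiosulfate and extract with hexane.

**Oxygen position.** We will hydrogenate 3.0 mg in ethanol over Adams' catalyst for 10 hours at room temperature.

**Interpretation.** Both portions will undergo acetonitrile/HCl hydrolysis, acetylation and methylation. Thioethers will establish only the three-carbon unit, and hydrogenated keto and acetoxy chains will identify its oxygenated end. Leaving unresolved minor isomers unassigned, we will place each double bond between the unit's other two carbons.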